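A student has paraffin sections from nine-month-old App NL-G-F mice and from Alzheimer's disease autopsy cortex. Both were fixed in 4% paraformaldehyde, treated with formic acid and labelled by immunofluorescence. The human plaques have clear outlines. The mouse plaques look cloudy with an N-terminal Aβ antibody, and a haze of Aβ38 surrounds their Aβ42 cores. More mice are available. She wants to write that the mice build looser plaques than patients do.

**1. Does the shared protocol justify her conclusion?**

It does not. Human plaques tolerate this treatment, but in knock-in mice it can make plaques look diffuse and smear or erase the Aβ38 signal. Rapidly formed plaques may be too weakly fixed to withstand formic acid, although that mechanism is unproven. Her Aβ42 cores offer no reassurance, because Aβ42 staining changes little with fixative.

**2. What should she do next?**

She should perfuse more mice with PBS and immediately immerse the brains in Bouin's or Davidson's fluid for one day, since both give solid plaques. In a few animals, one hemisphere should go into paraformaldehyde. After embedding, she should treat dewaxed 6 µm sections with 98% formic acid for four minutes, repeat all three stains and use identical imaging settings.

**3. How should she interpret the outcome?**

The evidence for this effect is qualitative, so her paired hemispheres are the test. Haze that disappears with the other fixative reflects preparation and cannot be attributed to species. Until she has checked, she should report it as possibly artefactual.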